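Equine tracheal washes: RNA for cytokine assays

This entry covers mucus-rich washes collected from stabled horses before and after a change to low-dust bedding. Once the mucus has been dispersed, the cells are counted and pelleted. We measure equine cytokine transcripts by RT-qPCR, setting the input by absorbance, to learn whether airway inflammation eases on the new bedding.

Tracheal mucus commonly carries bacteria as well as horse cells. They can probably withstand lysis buffer, keeping their DNA out of reach of the removal column. That DNA then gets counted as RNA, and repeated DNase digestion damages the transcripts you want.

1. Add 350–600 µL of Buffer RLT Plus to about one million cells, allowing extra within that range for liquid held by the beads.
2. Vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. This is the essential step, because bacteria must be opened before DNA removal.
3. Spin at 12,000 × g for 1 minute to settle beads and debris.
4. Pass the supernatant through the RNeasy Plus gDNA eliminator to capture the released DNA, then purify RNA from the flow-through without DNase.
5. Validate on washes split with and without beads, since the supporting evidence is limited to human sputum. Run universal bacterial PCR without reverse transcription, including a no-template control because polymerases can contain bacterial DNA. Bead-treated extracts should give no band.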